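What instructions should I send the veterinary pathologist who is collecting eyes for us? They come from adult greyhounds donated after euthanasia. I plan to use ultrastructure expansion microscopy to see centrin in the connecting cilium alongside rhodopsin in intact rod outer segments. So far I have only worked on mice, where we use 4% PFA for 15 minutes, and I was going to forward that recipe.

Ask for eyecups fixed in 4% PFA for 3 hours and then moved into 2% PFA for 24 hours. Your recipe would give you respectable cilia attached to fragmented, bloated outer segments, probably because dog disc membranes need more stabilization. The longer soak still permits approximately fourfold expansion and leaves centrin where it belongs. At your end, denature the gels in SDS for a full 90 minutes at 95°C. Nobody has pinned down the minimum fixation, so start here and check your rhodopsin outlines against retina that has not been expanded.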